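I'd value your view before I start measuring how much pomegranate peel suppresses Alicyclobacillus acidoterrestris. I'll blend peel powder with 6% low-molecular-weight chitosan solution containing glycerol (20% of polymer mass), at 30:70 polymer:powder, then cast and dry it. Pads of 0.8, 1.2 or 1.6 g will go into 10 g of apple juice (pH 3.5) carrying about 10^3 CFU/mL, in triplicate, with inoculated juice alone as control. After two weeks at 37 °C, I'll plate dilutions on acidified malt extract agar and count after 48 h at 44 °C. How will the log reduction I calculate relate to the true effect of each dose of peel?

Let's start by writing down what enters a treated tube. The pad is 30 parts chitosan, 6 parts glycerol and 70 parts peel, so our three doses supply roughly 0.5 to 1.1 g of peel and 0.23 to 0.45 g of chitosan. The control gets neither, so we need to ask whether the carrier is inert.

The glycerol, at under 1% of the juice, should do little. Chitosan is different. At pH 3.5 its amino groups are protonated, so it swells, dissolves and binds negatively charged bacterial surfaces, damaging cells and clumping them. We are adding roughly 23 to 45 g/L, whereas inhibition commonly occurs around 1 g/L or below. Peel tannins will tie some up, but only a few percent needs to remain available, and it rises in step with the peel dose.

Next, what dissolved the chitosan? Presumably it was dilute acetic or a similar acid, some of which survives drying as the chitosan salt. In juice, acetate becomes largely undissociated acetic acid, which enters cells and is hard on an acidophile. The pad may also raise the pH. Neither effect appears in our control.

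So our log reduction will measure the whole pad, and will probably overstate what the peel contributes. The carrier alone could push all three doses below detection, hiding any dose response. Before starting, we should add peel-free pads matched to each dose for chitosan, glycerol and acid, plus powder alone at about 0.53, 0.79 and 1.06 g, and record the pH throughout. Powder against plain juice gives us the peel's own effect, while the full pad against its blank gives what peel adds to the carrier, although the two need not agree. If the blanks already leave no colonies, we need smaller pads or an inactive carrier.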